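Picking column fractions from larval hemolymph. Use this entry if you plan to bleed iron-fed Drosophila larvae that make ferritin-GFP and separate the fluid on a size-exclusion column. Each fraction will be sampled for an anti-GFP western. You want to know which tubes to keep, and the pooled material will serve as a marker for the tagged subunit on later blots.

Choose the tubes directly from the GFP blot. GFP misses activity when this hemolymph relieves iron-starvation signs in cultured AGBE-knockdown fly prothoracic glands, which acquire no detectable tag. A blot marker, however, only needs to contain tagged protein.

1. Load equal volumes of each fraction, so that band strengths are comparable.
2. Find the band at the tagged subunit's expected size, because anti-GFP detects secreted ferritin-GFP in hemolymph.
3. Pool the strongest fractions, since they hold the most marker, and freeze them in aliquots.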